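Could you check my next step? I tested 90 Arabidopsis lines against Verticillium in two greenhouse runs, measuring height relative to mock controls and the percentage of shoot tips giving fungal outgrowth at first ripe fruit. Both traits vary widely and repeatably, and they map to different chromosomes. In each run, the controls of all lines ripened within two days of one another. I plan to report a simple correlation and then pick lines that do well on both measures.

The standard approach is to correlate line means directly, and its weakness is that differences in development time can link traits even when their loci are separate. When slow lines are both more stunted and less colonised, the healthiest-looking lines tend to carry more fungus. The size of that contribution is the product of each trait's correlation with days to maturity.

Your controls all ripened within two days, so there is practically no spread in development to create such a link. Go ahead as planned, with no adjustment for maturity.

For each run, plot relative height against colonisation, using one point per line. Calculate Pearson's correlation, or Spearman's if the percentages bunch near their limits, and bootstrap lines for an interval. Little correlation is a reasonable expectation, although undetected loci could affect both traits, so report what you find at face value.

Then set a threshold for each trait and keep the lines that pass both in both runs. If few qualify, cross the best for height with the best for low colonisation and follow the markers.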